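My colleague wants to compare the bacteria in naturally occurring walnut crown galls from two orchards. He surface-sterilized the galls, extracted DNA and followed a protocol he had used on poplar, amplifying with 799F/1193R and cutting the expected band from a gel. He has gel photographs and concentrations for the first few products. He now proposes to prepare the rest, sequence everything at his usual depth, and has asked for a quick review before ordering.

The primers and gel step are a sound start, but the order should wait for a sequenced pilot. Excision removes the longer mitochondrial product, yet any chloroplast product hides in the bacterial band. An approach that nearly eliminates host reads in poplar can leave more than 90% in tomato galls. Results are inconsistent across labs and the cause is untested, so he needs to check walnut directly.

He should sequence his existing products, classify the reads and compute f as the bacterial count divided by the total. If little host remains, he can keep his protocol and set the depth.

If much remains, the most valuable change is to add blocking oligos for the organelles responsible. Covering both can improve a gall's bacterial share about twentyfold, though some tissues, such as wheat leaves, can manage with a mitochondrial blocker. He should retrieve or sequence his cultivar's organelle small-subunit rRNA genes and align them against the primers and a broad range of bacteria, including expected ones. Good blockers match walnut perfectly, match bacteria badly and melt above the primers. They need a 3′ C3 spacer to prevent extension, but need not overlap a primer site.

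They belong in the first PCR, for which he can use 25 µL of high-fidelity reaction containing about 25 ng of template and 0.2 µM of each primer. A five- to tenfold blocker excess is an initial guess, to be optimized with annealing temperature. Bead cleanup, size selection and indexing follow.

Next, he should sequence about three extracts with and without blockers, include a blank, and recompute f. Weighted UniFrac and PERMANOVA at equal depth, with a search for missing taxa, will screen for bias, although subtle distortion could escape notice.

His order should provide at least D/f quality-filtered reads per sample, taking D from the bacterial rarefaction plateau and using the lowest f. If D were 10,000 and f were 0.1, he would need 100,000. Both orchards must share one region and protocol, since primer choice can alter profiles far more than blocking does.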